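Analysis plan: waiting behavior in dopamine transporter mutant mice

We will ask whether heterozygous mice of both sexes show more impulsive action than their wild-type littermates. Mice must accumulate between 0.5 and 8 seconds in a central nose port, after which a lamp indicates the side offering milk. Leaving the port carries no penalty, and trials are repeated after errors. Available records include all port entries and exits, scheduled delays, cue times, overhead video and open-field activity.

**Primary outcomes.** We will analyze two outcomes with equal standing. A premature initiation is a withdrawal before the cue followed by a quick return, with no side visit. A false alarm is a side entry before the cue. False alarms alone would omit every response that a mouse begins and abandons, and could therefore conceal a genotype effect. In rats, abandoned responses are several times more frequent. That pattern may not carry over to mice, so we will check the ratio in our own records and report both outcomes regardless.

**Cleaning.** An analyst unaware of genotype will use the distribution of withdrawal durations to choose thresholds for sensor noise and disengagement. Video will be used to confirm that brief, real withdrawals survive.

**Rates.** After removing correction trials, we will divide each mouse's event totals by its trial total. All events within a trial will count, so rates may exceed one.

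**Delay.** Both rates will be plotted against scheduled delay and calculated separately for short and long holds, because undemanding trials can mask a deficit. The dividing point will be fixed before unblinding.

**Models.** Each outcome will be modeled with genotype, hold category, their interaction and sex, with random effects for mouse and litter. We will examine the influence of extreme animals. Completed trials and mean reaction times will screen for differences in learning, motivation and motor ability.

**Attention.** Since errors and omissions may be rare, lapses will be indexed by reaction-time skewness per mouse and hold category: n × Σ(x − mean)³ / [(n − 1)(n − 2)s³]. Here x is a reaction time, n is the trial count and s is the sample standard deviation. High values will be rechecked without the slowest trial.

**Interpretation.** Open-field activity will help us judge whether hyperactivity contributes to initiations. We will not extend conclusions to tasks that punish withdrawal.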